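PCR sizing is supposed to find the useful mutants among flies from which a transposon has been excised. I've been reading that a line can look normal by this test and still make no detectable protein, possibly because of a tiny regulatory lesion elsewhere. The evidence is thin, but staining for protein would catch such a line.

What I take from it is that a screen built for large effects files subtler ones with the true negatives, where nobody looks again.

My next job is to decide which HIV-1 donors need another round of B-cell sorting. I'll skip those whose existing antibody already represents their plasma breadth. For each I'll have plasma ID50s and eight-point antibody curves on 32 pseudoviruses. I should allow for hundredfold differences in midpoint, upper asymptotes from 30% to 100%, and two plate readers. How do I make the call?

That range of asymptotes means some real effects will be small, and a conventional screen would lump them with the blanks. IC50 coverage would be my PCR gel, and an antibody stalling at 30% my overlooked mutant. I'd mark its donor as unexplained and spend scarce cells looking for a second specificity. Unlike the fly workers, I needn't change assays, since the information is already in the curves.

I mustn't demote an antibody for low plateaus, because it may still share the plasma's target. I'll fit plateau T, midpoint m and slope h. Where several plateaus lie near or below 50%, I'll use IC20 = m × [20/(T − 20)]^(1/h) across the panel, counting only reproducible curves that pass 20% within the tested range. An irrelevant antibody must give no values, and weak ones mustn't become broad. With the threshold fixed by those controls, I'll compare each antibody's IC20s with its donor's ID50s by rank.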